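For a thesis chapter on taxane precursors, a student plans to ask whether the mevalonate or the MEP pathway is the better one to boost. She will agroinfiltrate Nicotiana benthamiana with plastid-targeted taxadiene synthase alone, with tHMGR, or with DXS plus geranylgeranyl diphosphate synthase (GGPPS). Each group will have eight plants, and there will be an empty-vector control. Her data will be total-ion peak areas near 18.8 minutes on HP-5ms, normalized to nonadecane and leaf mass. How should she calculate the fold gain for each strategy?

A simple ratio of peak areas would flatter the mevalonate strategy and could even name the wrong winner.

Let T₀ be the normalized taxadiene area with synthase alone and T₁ its area with a booster. The desired gain is T₁/T₀. However, tHMGR also raises a host compound of unknown structure that nearly coelutes with taxadiene. If its area is C, integrating the merged peak gives

apparent gain = (T₁ + C)/T₀ = true gain + C/T₀.

Thus, if C happened to equal T₀, an unchanged yield would appear to have doubled. More plants would only make that wrong answer more precise. Nonadecane scales both contributions alike, and the empty vector lacks the booster that raises C. Switching to m/z 272, 257, 122 or 107 also fails, because both compounds produce those ions.

She needs a sample in which C can appear while taxadiene is absent, followed by a measurement that excludes C.

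1. Add tHMGR without taxadiene synthase, and likewise DXS plus GGPPS without it, using the same delivery as for the other groups.
2. Collect full spectra from m/z 30 to 300 for every group.
3. Search near 18.7 minutes for m/z 218, 203, 175 and 147, the extra ions that distinguish the host compound.
4. Use the ordinary area for any strategy whose booster-only extract lacks that compound and whose product peak matches taxadiene from front to tail.
5. For any other strategy, resolve the peaks. Start by trying changes of oven program or column on pooled synthase-only and booster-only extracts.
6. Run the baseline and boosted samples under the same final conditions, and calculate T₁/T₀ from taxadiene alone.

She can expect a severalfold gain from DXS plus GGPPS and no detectable gain from tHMGR. The chapter should give fold changes for clean or resolved peaks, and list any unresolved treatment as undetermined.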